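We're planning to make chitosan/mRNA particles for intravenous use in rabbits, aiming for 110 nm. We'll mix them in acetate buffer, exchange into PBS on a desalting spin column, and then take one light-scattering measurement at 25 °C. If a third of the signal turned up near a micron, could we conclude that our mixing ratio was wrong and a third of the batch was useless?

Best answer: Your only measurement comes after two operations, so it cannot tell you which was responsible. Purifying an electrostatic complex changes the conditions that kept it dispersed, and can introduce defects that the original preparation never had.

This happens with siRNA/polycation particles desalted into PBS, probably through contact with resin and insufficient repulsion. I would suspect it with chitosan too, which loses much of its charge at neutral pH. You might therefore abandon a good ratio. You would also probably overestimate the waste, since light scattering gives large particles far more weight than their mass warrants.

Measure size on both sides of the column. If the large peak appears only afterwards, and the main one stays near 110 nm, try a sterile 0.22 µm PVDF filter. It returns the siRNA particles to a single population with about 80% recovered, but you will need to measure recovery and mRNA retention for yours. Aim for one peak with a polydispersity index below about 0.3, and set the rabbits' doses by the concentration that actually comes through the membrane.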